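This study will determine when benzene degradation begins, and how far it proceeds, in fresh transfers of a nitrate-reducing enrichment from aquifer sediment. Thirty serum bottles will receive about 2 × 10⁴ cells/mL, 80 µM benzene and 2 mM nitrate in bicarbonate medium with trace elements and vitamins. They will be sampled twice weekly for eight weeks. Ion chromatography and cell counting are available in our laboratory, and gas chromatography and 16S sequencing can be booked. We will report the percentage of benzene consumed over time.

The primary outcome will be benzene loss measured by gas chromatography in every bottle, corrected for losses from uninoculated controls. Instrument time will be booked for each sampling day.

Nitrite will not be divided by 15 or 10 to estimate consumption. At this inoculum density, other community members can grow strongly and produce several tenths of a millimolar nitrite before any benzene is used. The conversion could make an untouched bottle appear half depleted. Once degradation starts, nitrite accumulation can slow so much that a background-corrected conversion falls severalfold short. Any early sample lacking a benzene measurement will be described as showing nitrate reduction, with probably little or no benzene consumed.

Benzene-free and vitamin-free controls will be sampled on the same schedule. Comparable nitrite without benzene will indicate other donors. Vitamins are suspected only from the timing of their disappearance, so we will treat their role as unconfirmed.

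For each bottle, we will plot nitrite formed against nitrate consumed, and benzene against nitrite. A fall below the one-for-one slope in the first plot will mark a candidate onset, which we will accept only if measured benzene also declines. We will not borrow a nitrite threshold from another culture.

Results will be grouped as not started, degrading or depleted, because bottles of equal age may be weeks apart in progress. Bottles that never start will remain in the report.

The abundance of candidate degraders, including any Peptococcaceae, will be calculated as copy-number-corrected 16S fraction multiplied by total cells. Total counts alone will not count as evidence of degradation.

Finally, assuming denitrification, we will calculate accepted electrons as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The excess over benzene-free controls will be compared with 30 electrons per benzene lost, with an allowance for biomass.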